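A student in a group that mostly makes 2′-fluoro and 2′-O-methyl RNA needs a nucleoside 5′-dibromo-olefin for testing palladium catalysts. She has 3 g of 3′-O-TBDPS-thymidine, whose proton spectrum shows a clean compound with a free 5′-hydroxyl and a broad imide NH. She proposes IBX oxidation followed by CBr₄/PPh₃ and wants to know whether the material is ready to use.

The yield of a dibromo-olefin depends on how much 5′-aldehyde remains available to the phosphorus ylide. Oxidation creates a reactive carbonyl in a molecule that also carries a nucleobase, and any aldehyde lost to a side reaction cannot become olefin.

With 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine, the unprotected sequence largely ends in polar material that will not react further. The suggested cause, still a hypothesis, is that the 2′-substituent favors a C3′-endo pucker and brings the aldehyde close to the uracil. Those substrates are therefore benzoylated at N3 before the 5′-hydroxyl is freed, after which oxidation and olefination deliver about half the theoretical amount.

It follows that the decision depends on which nucleoside is in the flask, and a free NH alone does not settle it. This student has thymidine. It has no 2′-substituent and undergoes both reactions with its base unprotected. Masking its hydroxyl, benzoylating and unmasking would spend three steps for no benefit, so she should proceed as proposed.

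1. To generate the aldehyde, she heats the alcohol with IBX (2.5 equivalents) in acetonitrile for two hours, using an 85 °C bath and a shield.
2. Because the oxidant and its residues dissolve poorly in the cold, she chills and filters the mixture. She coevaporates with dry acetonitrile to remove moisture and keeps the aldehyde crude.
3. To have the ylide ready, she stirs CBr₄ (2 equivalents) with PPh₃ (4 equivalents) in dichloromethane for 30 minutes at 0 °C.
4. She adds the aldehyde dropwise and continues stirring for two hours at room temperature.
5. Since the reaction also makes phosphine oxide, she follows the aqueous workup with precipitation in cold ether, then runs a column in hexane and ethyl acetate.

The new vinyl proton has one neighboring proton, so she should see a doublet. Bromine's two isotopes are almost equally abundant, so the mass spectrum should contain a 1:2:1 cluster.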